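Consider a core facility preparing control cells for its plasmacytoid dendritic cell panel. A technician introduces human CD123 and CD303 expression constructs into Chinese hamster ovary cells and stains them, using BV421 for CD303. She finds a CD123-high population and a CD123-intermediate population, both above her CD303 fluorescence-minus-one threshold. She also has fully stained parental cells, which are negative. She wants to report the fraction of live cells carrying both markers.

Should she count both populations? Recall when that would be a mistake. In cultures grown from human CD34+ progenitors, CD123-intermediate cells can hold on to CD303 antibody without expressing its target, probably because they carry the high-affinity Fc receptor CD64. A conventional block may leave that binding intact, and a fluorescence-minus-one control cannot see it. With those cultures, you would test human IgG together with a commercial Fc blocker before counting.

Now look at what is in her tube. These are hamster ovary cells, which do not express CD64, and neither construct supplies it. There is no myeloid population to capture the antibody. Her parental cells agree, since they met the same conjugate and stayed negative. Different levels of CD123 are quite ordinary when cells express an introduced construct.

She should therefore proceed in the usual way. She gates live single cells, sets the thresholds from her controls, and divides the double-positive count by the live single-cell count. Both populations belong in the numerator, and she needs no additional blocking comparison.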